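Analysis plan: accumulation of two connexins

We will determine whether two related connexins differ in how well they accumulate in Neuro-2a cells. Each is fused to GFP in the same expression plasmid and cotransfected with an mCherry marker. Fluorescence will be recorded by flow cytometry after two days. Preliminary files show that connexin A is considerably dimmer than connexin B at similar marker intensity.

Fluorescence reflects the joint behavior of a coding sequence and the vector expressing it. A shared backbone may penalize one connexin disproportionately, which mCherry cannot reveal, however many cells are counted. Support for this effect is limited to sparse blotting evidence, so we will test it here.

Both fusions will also be cloned into a backbone with a different 5′ untranslated region, with GFP and Kozak sequences held constant. Every independent experiment will include all four constructs, each from two plasmid preparations.

We will gate on live, single, mCherry-positive cells, verify that GFP is within the detector's linear range, subtract marker-only background, and calculate R = median A fluorescence / median B fluorescence for each backbone. The primary test will be the connexin-by-backbone interaction on log signals, with experiment as a block.

A change in R will be reported as vector-dependent relative expression. If R approaches one, A will not be described as inherently poorly expressed. Measurements of mRNA and turnover will proceed only if the gap persists.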